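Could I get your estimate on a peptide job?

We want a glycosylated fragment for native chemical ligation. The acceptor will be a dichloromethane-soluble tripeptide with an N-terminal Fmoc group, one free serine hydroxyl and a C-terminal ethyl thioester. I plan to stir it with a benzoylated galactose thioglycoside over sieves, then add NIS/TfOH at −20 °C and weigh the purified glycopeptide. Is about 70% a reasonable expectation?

I wouldn't rely on that number. Your substrate brings along a group akin to the one that the reagent is supposed to switch on. Given access to both, a reactive species may spend itself on the wrong one and spoil the molecule carrying it, whatever that molecule's backbone happens to be.

The thioglycoside is your intended site, and the ligation thioester is the possible rival. Sugar acceptors with S-acetyl linkers can give almost no product when premixed and treated with NIS/TfOH or p-TolSCl/AgOTf, probably because the promoter goes for their sulfur too. The evidence is narrow, and your peptide may behave differently, but I suspect a low yield that you could easily blame on the serine.

Treat the thioester as vulnerable, and settle the question on a few milligrams. Run your planned reaction beside one in which the donor consumes the promoter first. For that one, treat the donor alone at −78 °C with 3 equivalents of AgOTf and 1.0 of p-TolSCl, see it vanish by TLC, then add 0.9 equivalent of peptide and warm to −20 °C over an hour. That order can recover about 70% with the sugar acceptors. If your thioester interferes likewise, it should give clearly more glycopeptide with the thioester intact, so check the mass and scale up from the isolated yield.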